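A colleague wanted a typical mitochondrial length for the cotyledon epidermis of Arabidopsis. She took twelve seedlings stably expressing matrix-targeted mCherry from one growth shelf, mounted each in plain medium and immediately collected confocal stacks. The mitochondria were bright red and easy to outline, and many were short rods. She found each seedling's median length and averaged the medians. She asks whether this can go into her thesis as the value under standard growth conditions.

Her analysis is appropriate, and she can use the value.

Bright red rods would deserve a second look if the color came from MitoTracker Red. That dye can make Arabidopsis mitochondria appear larger and more elongated than genetically encoded markers do. Since all stained samples share the shift, even very consistent measurements may overstate native length.

Her red signal, however, comes from a protein that the plants make themselves, and the seedlings went straight into plain medium. There was no staining step to introduce that bias. Unstained reporter plants are the right material for a baseline, so a comparison of stained and mock-stained seedlings would add nothing here.

She should keep one median per seedling and report their mean with a 95% confidence interval. For twelve seedlings, this is the mean ± 2.20 × s/√12, where s is the standard deviation of the medians. The thesis should name the reporter, cell layer and light conditions. Reporters can themselves affect shape, so a major claim would merit confirmation with an outer membrane marker, but this routine description can go ahead.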